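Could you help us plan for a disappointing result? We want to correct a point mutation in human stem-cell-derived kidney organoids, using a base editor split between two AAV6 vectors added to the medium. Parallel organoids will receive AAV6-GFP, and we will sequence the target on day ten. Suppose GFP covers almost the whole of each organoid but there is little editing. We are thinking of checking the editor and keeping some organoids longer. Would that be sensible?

Most people would first check the editor and sample later, and here they would be right. Changing serotype takes priority when a reporter is weak with a habitual choice such as AAV2 or AAV9, which label even exposed kidney organoid cells poorly. Your capsid would already be giving broad labelling.

GFP needs only one vector, while editing needs both halves in one cell, reassembly and an effective guide. Editing below a tenth is quite compatible with bright organoids, and with this kind of cargo it can rise between about ten and twenty days.

Set aside enough organoids to sequence the target at days ten, fifteen and twenty, with untreated controls each time. Verify both constructs and their titres, and check for expression of both halves and the reassembled protein. Test the guide and editor in readily transfected cells carrying the target sequence. If one cell type matters most, measure editing in that population directly.

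Keep AAV6, run those checks, and use the day-twenty sequences to decide whether to redesign the editor.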